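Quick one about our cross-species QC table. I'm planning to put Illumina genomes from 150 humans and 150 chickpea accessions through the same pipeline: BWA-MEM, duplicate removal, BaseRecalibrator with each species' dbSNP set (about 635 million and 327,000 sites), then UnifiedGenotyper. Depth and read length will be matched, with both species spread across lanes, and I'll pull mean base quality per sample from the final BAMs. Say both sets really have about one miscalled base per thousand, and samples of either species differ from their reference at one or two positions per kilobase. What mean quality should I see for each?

Expect about Q30 for the humans but only roughly Q25–27 for chickpea, even though the sequencing is equally good. That assumes your final BAMs have the recalibration applied.

BaseRecalibrator counts every reference mismatch outside the known-sites list as an error. The human list covers the great majority of any person's variants, so what remains is close to the true error rate of 0.001, or Q30.

Chickpea's reference is roughly 500 Mb, so one or two differences per kilobase means about 0.5–1 million variants per accession, and many more across the panel. A list of 327,000 sites couldn't cover them even with perfect overlap, and will probably mask only a small share. The rest are counted as miscalls, raising the apparent error rate to about 0.002–0.003 and lowering the scores by around 3–5 Phred units. More divergent accessions will look worse. Matching depth and mixing lanes won't help, because the bias arises in the software.

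For the QC table, use qualities from the FASTQs or pre-recalibration BAMs, or the OQ tags if you keep them. Both species should then be near Q30, provided the instrument is reasonably calibrated. The lowered scores would also reduce UnifiedGenotyper's confidence in marginal chickpea calls, so either skip recalibration for both species or build a chickpea known-sites set from confident first-pass calls on your 150 accessions and recalibrate the original BAMs with that.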